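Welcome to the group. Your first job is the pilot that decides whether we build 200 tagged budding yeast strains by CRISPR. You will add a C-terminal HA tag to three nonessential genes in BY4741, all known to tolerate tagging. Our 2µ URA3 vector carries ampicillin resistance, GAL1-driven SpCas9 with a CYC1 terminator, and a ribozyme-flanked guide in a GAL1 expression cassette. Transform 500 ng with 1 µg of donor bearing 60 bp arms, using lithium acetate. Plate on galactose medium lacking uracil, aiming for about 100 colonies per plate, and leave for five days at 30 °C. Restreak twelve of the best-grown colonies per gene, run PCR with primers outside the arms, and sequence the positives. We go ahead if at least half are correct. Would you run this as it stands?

The genes tolerate tagging, 60 bp arms are ample in yeast, and the DNA amounts are ordinary. Plating straight onto galactose slows growth, but five days allows for that. Outside primers should distinguish tagged from untagged loci, and sequencing settles correctness. The donor does need to disrupt the guide's target, which I take to be part of its design.

What gives me pause is choosing the best-grown colonies. Uracil selection demands only the plasmid marker, while galactose keeps Cas9 and the guide switched on throughout growth. A cell that edits must first arrest and repair a break, and may then keep bearing the cost of Cas9 expression from a high-copy vector. A cell that has lost the ability to cut could start sooner and grow faster.

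Does this vector offer an easy way to lose it? It carries the GAL1 promoter twice, and possibly a repeated terminator too, depending on the guide cassette. If those repeats are direct, recombination could delete the intervening Cas9 or guide while retaining URA3. I do not know their orientation or how often that would happen, and correctly edited cells may grow perfectly well. Still, picking the largest colonies risks enriching for unedited escapers, and restreaking would not undo that choice. The pilot could then reject a workable method for all 200 strains because of how I sampled it.

Rebuilding the vector on that suspicion would be premature when the same plates can settle the matter. I would run the transformation as written but change the picking, taking twelve small or medium colonies per gene alongside the twelve large ones and scoring the groups separately. We go ahead if a size class reaches half correct across the genes, and pick that class in production. I am confident the extra PCRs are worthwhile, though unsure whether a size bias will appear.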